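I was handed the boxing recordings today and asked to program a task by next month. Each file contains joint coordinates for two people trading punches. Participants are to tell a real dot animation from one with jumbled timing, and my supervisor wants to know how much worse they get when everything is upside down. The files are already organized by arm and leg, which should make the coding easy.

My first impulse is to delay each arm and leg as a block. But that leaves believable limbs, probably a believable boxer too, and I should expect nearly the same threshold either way up. I need shoulder, elbow and wrist to disagree in time, and likewise hip, knee and ankle. Then inversion should roughly double the threshold.

So I'll draw every figure headless, with three random limbs. For the foil, I'll pick an independent segment of S = 1.5 seconds and draw three offsets within ±kS/2, where k sets the strength. I'll reshuffle those same offsets over the three joints of each limb. Half the dots will show at once, with staggered 120 millisecond lives.

I need a staircase on k per orientation, flipping both alternatives together. My measure is the inverted 75 percent threshold divided by the upright one.

The block version makes a matched control if each limb takes one of the offsets. Since the evidence covers only paired fighters with short-lived dots, I'll pilot both versions if we switch to a lone boxer.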